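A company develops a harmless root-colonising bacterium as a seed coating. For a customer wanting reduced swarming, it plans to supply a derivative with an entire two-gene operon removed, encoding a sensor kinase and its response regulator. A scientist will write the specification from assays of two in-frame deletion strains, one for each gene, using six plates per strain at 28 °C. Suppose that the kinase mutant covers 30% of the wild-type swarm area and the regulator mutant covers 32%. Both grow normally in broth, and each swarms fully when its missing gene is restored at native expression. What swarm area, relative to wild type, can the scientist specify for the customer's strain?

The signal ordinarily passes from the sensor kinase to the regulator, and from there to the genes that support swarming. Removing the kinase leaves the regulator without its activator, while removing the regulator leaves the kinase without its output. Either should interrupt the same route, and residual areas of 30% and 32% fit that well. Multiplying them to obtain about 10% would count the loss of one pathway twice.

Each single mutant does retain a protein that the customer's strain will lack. A regulator without its kinase can pick up phosphate from other donors and, since many sensors also remove that phosphate, may stay switched on. A kinase without its regulator can pass phosphate to other regulators. Could such stray activity be what suppresses swarming? If so, deleting the whole operon would remove the cause, and swarming could return.

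The controls cannot exclude this. Restoring the missing gene repairs the pathway and gives the leftover protein its partner back, so both explanations predict full rescue. In-frame deletions and normal broth growth also fit both. The matching areas make a broken pathway the simpler account, but swarm area is a coarse readout on which different disturbances can converge. Neither tested strain shows what a cell does with both proteins gone, and only that strain can settle it.

Specify no reduction from these data, because the customer's strain could swarm as widely as wild type. Build the operon deletion, assay it beside wild type and both single mutants at 28 °C, and write the specification from its own measured area and confidence interval.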